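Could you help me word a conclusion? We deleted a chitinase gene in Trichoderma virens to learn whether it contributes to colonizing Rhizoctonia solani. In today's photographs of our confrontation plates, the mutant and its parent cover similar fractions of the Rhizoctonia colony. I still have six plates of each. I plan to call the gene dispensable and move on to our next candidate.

Equal coverage can conceal unequal colonization, because Trichoderma may grow more densely or invade underneath, along the agar. Before dismissing the gene, harvest everything within each Rhizoctonia outline, including the overgrowth and the bottom layer. Weigh and homogenize each harvest, then extract a weighed portion. Run absolute qPCR against known standards, using Trichoderma-specific primers for a single-copy target that both strains retain. Scale for dilution, extract volume and harvest mass, then compare log10 copies per colony with plates as replicates. Base your conclusion on that difference and its confidence interval.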